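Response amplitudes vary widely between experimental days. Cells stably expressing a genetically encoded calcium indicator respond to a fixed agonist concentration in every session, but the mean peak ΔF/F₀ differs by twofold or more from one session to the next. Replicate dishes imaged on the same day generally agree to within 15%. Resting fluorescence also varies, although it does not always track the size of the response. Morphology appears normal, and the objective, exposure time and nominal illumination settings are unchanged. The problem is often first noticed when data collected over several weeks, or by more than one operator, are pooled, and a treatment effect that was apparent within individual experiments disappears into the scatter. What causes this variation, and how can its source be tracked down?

Agreement within days points to something shared by each session, most likely culture state or agonist preparation. The main causes, in order, are:

1. Culture state changes receptor expression and store loading. Fix the passage range, seeding density, serum lot and time since feeding.
2. Agonist potency or delivery varies, which matters most near the EC50. Use single-use aliquots and standardize addition and mixing.
3. F₀ shifts with background or resting calcium. Subtract background before normalizing, and allow a fixed equilibration period after washing.
4. Buffer temperature or pH drifts. Use HEPES-buffered saline and measure temperature in the dish.

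First, reanalyze existing data identically and plot amplitude against passage, confluence, operator and agonist age. Illumination drift can explain variable resting brightness, but largely cancels in background-corrected ΔF/F₀.

Next, in one session, compare fresh and current agonist on early and late passage cultures, ending each recording with 5 µM ionomycin in high calcium. If ionomycin ΔF/F₀ is steady while agonist responses vary, the cause is the agonist or signaling. If both vary together, suspect F₀. If neither varies, have two operators image sister dishes.

Some variation will remain, so run controls every session and analyze log amplitudes with day as a blocking factor. This may also recover the treatment effect in the existing data.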